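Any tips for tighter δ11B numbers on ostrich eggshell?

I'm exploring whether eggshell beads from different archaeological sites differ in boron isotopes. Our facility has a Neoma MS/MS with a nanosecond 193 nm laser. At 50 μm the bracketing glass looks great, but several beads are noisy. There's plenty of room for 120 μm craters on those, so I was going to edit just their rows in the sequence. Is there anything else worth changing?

Edit the glass rows as well. Otherwise those beads will probably come out too heavy and could look like a separate group. You may have heard that extra plasma loading makes δ11B lighter, as on older machines, but this setup goes the other way.

Try 80 μm for everything, staying within 10 μm and sharing fluence, repetition rate and mode. Don't compensate if eggshell drills faster, since you're matching beam width rather than mass. The effect hasn't been widely tested, so shoot a uniform carbonate of known δ11B at matched and oversized diameters to check both shift and accuracy.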